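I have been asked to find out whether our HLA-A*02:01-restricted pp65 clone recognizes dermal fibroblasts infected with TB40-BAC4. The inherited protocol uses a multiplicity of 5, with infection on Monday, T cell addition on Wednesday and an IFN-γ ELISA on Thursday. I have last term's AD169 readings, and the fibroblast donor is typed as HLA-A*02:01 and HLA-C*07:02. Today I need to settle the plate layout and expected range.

My expected range has to include background. It is tempting to count the missing US2, US3 and US6 in my favour, but US11 remains, and Wednesday is 48 hours in. Those AD169 readings probably owe much to an exceptional supply of pp65, so I won't scale from them. Even IFN-γ pretreatment may fail to recover recognition.

I'll load the TB40-BAC4 supernatants neat and titrate only positive controls. The same fibroblasts will provide uninfected, peptide-loaded and AD169 wells. I'll also run an HLA-C*07:02-restricted IE-1 clone, giving targets 300 U/mL IFN-γ for 72 hours before infection and washing before co-culture.

For each clone I'll report (infected − uninfected) / (peptide-loaded − uninfected). A flat pp65 response with good peptide and IE-1 responses would suggest poor presentation. If only peptide works for both, I'll check infection by IE-1 staining.

Findings elsewhere are mixed, so I need to measure this here. Engineered T cells present throughout infection can detect pp65 from clinical-like virus. I'll reserve enough of this stock to vary timing, dose and effectors independently.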